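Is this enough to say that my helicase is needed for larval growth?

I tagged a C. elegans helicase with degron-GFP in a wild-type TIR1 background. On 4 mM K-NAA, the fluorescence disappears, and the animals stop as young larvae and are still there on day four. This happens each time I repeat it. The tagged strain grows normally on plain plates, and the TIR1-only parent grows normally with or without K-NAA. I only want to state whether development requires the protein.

Yes, you can state that it does.

The time to add a second auxin is when treated worms develop normally or show only a weak defect. IAA and K-NAA can produce different outcomes for the same protein, and loss of fluorescence does not predict which will reveal more. An apparent negative therefore needs each compound tested separately at 4 mM, with its own control.

Your worms arrest reproducibly, so there is no negative to question. The healthy parent on K-NAA shows that the compound alone does not stop growth. The healthy tagged animals on plain plates show that the strain develops properly until you induce degradation. Following them to day four distinguishes arrest from a simple delay. Even if they grew to adulthood on IAA, that would not cancel the requirement you have found.

Write it up with the experiments you have. Give the percentage arrested, the number scored and the controls, and describe the stage as the one observed on 4 mM K-NAA, since the stopping point can depend on the auxin.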